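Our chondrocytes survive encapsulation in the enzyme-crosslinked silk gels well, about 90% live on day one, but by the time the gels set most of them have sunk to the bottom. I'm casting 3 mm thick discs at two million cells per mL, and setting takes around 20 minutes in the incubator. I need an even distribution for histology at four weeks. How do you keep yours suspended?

The most reliable fix is to shorten the time the cells spend in thin liquid, aiming for a set within about 3 to 5 minutes. Assuming you're using HRP, try two and four times your current enzyme concentration in cell-free gels, keeping peroxide constant, since extra peroxide can harm both cells and enzyme. Prewarm the solutions and molds to 37°C.

Plain silk may not get that fast, so I'd also delay casting. Start the reaction with the cells in the tube, keep it warm, and resuspend gently every minute or two with a wide-bore tip. Cast as soon as it begins to thicken. Time this on a spare aliquot first, because pipetting after the gel point leaves lumps. Strain the cells through a 40 µm mesh beforehand, as clumps sink much faster.

If they still settle, add about 0.2 to 0.5% high molecular weight hyaluronan to thicken the mix, or blend in tyramine-modified silk or gelatin for faster setting. Both change the cells' environment, so recheck viability and stiffness. If the recipe must stay fixed, use a closed mold and flip it every minute or so until set.

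Before committing to four weeks, cut a day-one disc vertically, stain the nuclei, and compare counts in the top, middle and bottom thirds. Section the final samples vertically too.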